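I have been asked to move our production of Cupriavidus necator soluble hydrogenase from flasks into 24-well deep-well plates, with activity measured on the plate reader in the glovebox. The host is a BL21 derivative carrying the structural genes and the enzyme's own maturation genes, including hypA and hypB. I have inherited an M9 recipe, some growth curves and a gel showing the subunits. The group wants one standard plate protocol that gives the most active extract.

The gel cannot tell me whether the active sites contain nickel, which BL21 imports poorly. Adding plenty is tempting, but this enzyme in M9 autoinduction needs only about 1 µM, and 25–100 µM adds nothing or lowers activity. Yet the IPTG-induced regulatory hydrogenase can improve up to 100 µM, even with a permease. Labs disagree for unknown reasons, and both figures rest on thin evidence, so I must check in our plates.

1. I will estimate demand as yield in mg/L divided by mass in kDa. Assuming 20 mg/L and 200 kDa gives 0.1 µM, a lower bound because uptake is incomplete.

2. I will prepare M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin, since IPTG induction may give inactive soluble enzyme.

3. Most importantly, I will give triplicate wells 0, 0.3, 1, 5, 25, 100 or 500 µM NiCl2.

4. I will grow them at 22–25°C for 36–40 hours, recording cell density and harvesting spare plates at several times. A few hours' delay can cost most of the activity as subunits separate.

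5. I will lyse under argon with 50 mM succinate, then follow H2-dependent NAD+ reduction with 5 µM NADH to remove the lag.

6. I will calculate U/mg as (ΔA340 per minute × assay mL)/(6.22 × path in cm × mg protein), using the actual path through the well.

7. I will adopt the lowest dose that reaches maximal activity.

Good extracts give about 2–3 U/mg. If ours fall far short, I will review dose, induction, harvest and lysis together. Co-expressing the permease HoxN1 could double or triple activity, which extra nickel cannot do, although 25–100 µM would then harm both activity and growth. Higher doses would partly compensate for missing HypA and HypB, but we have both.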